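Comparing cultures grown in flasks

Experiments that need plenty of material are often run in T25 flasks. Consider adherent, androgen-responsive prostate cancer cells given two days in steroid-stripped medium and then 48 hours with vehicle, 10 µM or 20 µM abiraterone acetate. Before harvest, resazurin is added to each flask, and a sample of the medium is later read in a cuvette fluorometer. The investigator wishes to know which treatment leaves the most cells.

The fluorescent product in the cuvette accumulates through the work of the whole monolayer, so a brighter sample can mean either more cells or more reduction by each. Under these conditions, abiraterone acetate tends to brighten the medium as the dose increases, although DNA and ATP remain steady or decline slightly. Enzalutamide can act similarly. A flask containing only medium, drug and dye will give no warning, because the effect depends on cells.

Rank the treatments by harvesting and counting the cells or assaying total DNA. Inspect the monolayers first, and measure ATP in matched samples. Keep the dye incubation within its linear range, subtract blanks, and divide every measurement by that of the stripped-serum vehicle flask. A complete-serum vehicle shows the separate effect of deprivation.

Next, divide relative fluorescence by relative DNA to obtain R. The percentage by which the fluorometer overstates cell yield is 100 × (R − 1). Values reproducibly above one indicate greater reducing activity per unit DNA. Because the evidence covers few lines and conditions, determine R afresh for each drug and vessel format.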